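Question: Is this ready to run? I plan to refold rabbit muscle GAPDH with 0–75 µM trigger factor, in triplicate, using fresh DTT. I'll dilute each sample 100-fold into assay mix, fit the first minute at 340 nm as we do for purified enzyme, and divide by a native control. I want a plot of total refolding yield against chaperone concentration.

Best answer: You have borrowed your observation period from the best performer. That is risky in any assay, because something merely held back looks dead until it has had enough time. Bacterial geneticists meet this with sulfonamide plates, where resistant colonies can be invisible at the usual two days and appear within a week.

Your first minute is their second day. Trigger factor carried into the cuvette keeps recapturing GAPDH subunits, which may be practically folded but cannot work until they assemble. More chaperone means a longer lag and a larger undercount, so your plot would exaggerate any loss of folding at the high end.

Change the recording and the fit before you start. The lag can last over ten minutes, so try 30–60 minutes on the 75 µM sample, reading every 10–15 seconds until the slope has stopped climbing. Make sure that substrate lasts. Use a sliding window to find the steepest sustained linear stretch in each trace, which will come early for native enzyme and later with chaperone. Subtract the blank from those slopes and use their ratio, sample over native, as your yield.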